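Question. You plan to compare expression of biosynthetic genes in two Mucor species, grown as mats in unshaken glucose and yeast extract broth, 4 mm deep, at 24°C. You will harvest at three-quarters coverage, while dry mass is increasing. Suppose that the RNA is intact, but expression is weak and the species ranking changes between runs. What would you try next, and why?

Model answer. The design draws on a fixed stock of food and accepts continued growth as evidence that it suffices. However, abundant fuel doesn't guarantee every other ingredient, and cells short of one can seem inherently unproductive. Fly cells overproducing Hedgehog protein, for instance, can secrete it poorly in complete medium because its maturation consumes more cholesterol than they receive.

Here the scarce ingredient may be free amino acids. If cultures exhaust them at slightly different times, growth-related expression could be both low and erratic, and the ranking would partly record which was hungrier. Oomycete mats in shallow rye broth can use half their amino acids by 20% coverage and still gain mass after exhaustion. For Mucor, this is a suspicion to test.

I would therefore stage cultures by their spent broth. For each species, I would sample from 10% to 80% coverage, remove hyphae and protein, and measure free amino acids and ammonium against uninoculated medium, also checking whether glucose runs out first. If depletion is responsible, expression should be steadier in mats taken before it. I would then harvest with about half or more of the amino acids remaining, assay every dish, and compare species at similar residual concentrations.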